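A biochemist naturally assumes that if a kinase loosens a protein complex, capturing one subunit will bring down less of its partner. But the kinase may bind only a sliver of the complexes, and the untouched majority swamps the change. Capturing the kinase reveals it. Any total can bury what one portion is doing.

Now take a problem from genomics.

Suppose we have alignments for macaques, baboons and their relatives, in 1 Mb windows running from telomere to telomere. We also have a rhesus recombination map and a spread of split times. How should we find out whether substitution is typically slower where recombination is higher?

One covariance per chromosome would be our bulk pulldown, and the interior our hidden pool. But unbound complexes merely dilute, whereas chromosome ends can push back, being high in both recombination and divergence. We might conclude that recombination goes with faster substitution throughout.

In great apes, removing the ends can actually reverse the relationship. The interior covariance is then negative and falls with split time, consistent with more efficient purifying selection. Laboratories disagree, so for our monkeys this is a suspicion to test.

Plot divergence along each chromosome for successively deeper splits. If the ends curl upward, compute each pair's covariance for both the whole chromosome and its middle half. Plot both against split time, shift the cutoff to see whether the sign holds, and report them separately.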